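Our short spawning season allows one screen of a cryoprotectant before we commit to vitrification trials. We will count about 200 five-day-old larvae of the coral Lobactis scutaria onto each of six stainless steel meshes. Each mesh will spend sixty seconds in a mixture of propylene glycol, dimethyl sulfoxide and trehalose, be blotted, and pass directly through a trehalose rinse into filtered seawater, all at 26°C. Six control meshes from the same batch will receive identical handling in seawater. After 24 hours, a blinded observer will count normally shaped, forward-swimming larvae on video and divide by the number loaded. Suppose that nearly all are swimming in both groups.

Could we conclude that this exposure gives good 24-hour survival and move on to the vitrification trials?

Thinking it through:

Dead coral larvae disintegrate quickly, so a count based only on those still visible the next day could make a toxic treatment look harmless. In this screen the denominator is the number loaded. Any larva that dissolves, sticks to the mesh or is lost during blotting therefore counts as a failure. Such losses can only lower the score, and they cannot explain nearly all the larvae swimming in both groups.

Movement alone could also overstate health, because damaged larvae and ciliated fragments can keep spinning. Requiring normal shape and forward swimming excludes most of these, and blinding protects the borderline calls. Osmotic shrinkage and swelling occur within minutes of exposure and rinsing, so larvae ruptured or severely poisoned at that stage would be very unlikely to look normal a day later. Subtler effects on settlement remain possible, but they lie outside a claim about 24-hour survival.

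Larvae on one mesh share their handling, which makes the meshes the real replicates. Six per group would be thin for detecting a small difference. However, if nearly all of about 1,200 treated larvae are swimming, no mesh can have fared very badly, since losing half of just one would remove about eight percentage points from the total. The result would show high survival directly, and a single batch is adequate for deciding whether to proceed.

Sixty seconds might be harmless partly because little cryoprotectant enters the tissue, leaving the larvae poorly protected against ice. That would affect success after cooling and warming, which is exactly what the vitrification trials will measure. It does not weaken the finding that the exposure is tolerated. Testing at 26°C is also no lenient choice, since penetration and chemical toxicity generally increase with temperature.

The supposed result would justify concluding, with high confidence, that this exposure gives good 24-hour survival. Go ahead with the screen as planned and, on that outcome, move on to the vitrification trials.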